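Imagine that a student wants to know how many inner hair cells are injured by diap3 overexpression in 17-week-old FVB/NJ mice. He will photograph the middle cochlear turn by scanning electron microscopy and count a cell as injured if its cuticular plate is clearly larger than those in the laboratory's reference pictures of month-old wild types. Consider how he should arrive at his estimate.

1. What would a quick count get wrong?
It could charge the transgene with enlargement that wild types share. In one FVB/NJ colony, their plates are large and knobbed by four months, indistinguishable by surface area from mutant swelling.

2. Does that make the change normal aging?
Not necessarily. Subclinical pathology related to strain or housing is also possible.

3. What should he do?
He should add identically prepared 17-week wild types and count abnormal plates and fused bundles separately, blind to genotype. If many control plates look injured, he should demand more than enlargement before counting injury.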